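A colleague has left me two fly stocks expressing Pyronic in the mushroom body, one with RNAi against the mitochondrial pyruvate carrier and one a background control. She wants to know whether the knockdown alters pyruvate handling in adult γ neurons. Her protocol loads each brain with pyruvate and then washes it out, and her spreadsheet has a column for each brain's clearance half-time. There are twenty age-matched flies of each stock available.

Forty brains is a lot of microscope time, which makes me think of cold fixation. When the question is a standing difference between genotypes, keeping every brain alive is an avoidable burden, because Pyronic can still show the direction after 30 to 45 minutes in ice-cold 4% paraformaldehyde. That spreadsheet column settles the matter, however. A half-time for each brain requires following the same tissue while its pyruvate falls, and fixation would stop the process. I will run the usual live washout.

I will book the same hours on successive days and mix the genotypes within each session. Each brain will be freshly dissected into physiological saline, anchored in the flow chamber and left to equilibrate for a set period. Flow rate and temperature must stay constant because both influence clearance.

Using weak donor excitation near 458 nm, I will acquire both emission channels every few seconds. Once the baseline is steady, I will apply her pyruvate load, wait for a plateau, return to plain saline and record until recovery levels off. A few unloaded brains will reveal drift, and a dye washout will show whether the chamber exchanges fast enough to resolve the decline.

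For analysis, I will align the frames, correct background and take R = YFP/CFP over the γ lobes. Loading should lower R, and washout should bring it back up. The half-time is the interval from the start of washout until R is midway between its loaded and recovered values. I will check that the load does not saturate the sensor, since that would delay the apparent recovery.

Each brain contributes one half-time to the genotype comparison. I will describe it as recovery of the sensor signal, remembering that export and conversion to lactate remove pyruvate alongside mitochondrial uptake.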